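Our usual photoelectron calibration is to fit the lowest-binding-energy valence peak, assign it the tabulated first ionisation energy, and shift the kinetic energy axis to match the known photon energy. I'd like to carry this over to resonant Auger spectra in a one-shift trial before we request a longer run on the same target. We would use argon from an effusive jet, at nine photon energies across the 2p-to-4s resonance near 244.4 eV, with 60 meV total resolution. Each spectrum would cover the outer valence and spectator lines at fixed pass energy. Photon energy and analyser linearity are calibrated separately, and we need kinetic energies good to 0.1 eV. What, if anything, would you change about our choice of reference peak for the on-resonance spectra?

Let's see what that lowest peak actually is. In argon it's the 3p₃/₂ line at 15.760 eV, so it should appear near 228.6 eV kinetic energy. Its spin-orbit partner is about 0.18 eV away, three times your resolution, so you can fit the correct component without mistaking a blended centroid for the first ionisation energy.

What happens on resonance? Participator decay feeds those same 3p hole states and interferes with direct ionisation. That can change their intensities and angular distributions, but the final ionic energies are fixed, so kinetic energy is still photon energy minus binding energy. An atom also has no vibrational envelope to be redistributed, which is what could move the apparent peak in a molecule.

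There is a subtler shift, because the resonance can weight one side of the photon bandwidth more than the other. Even if all 60 meV came from the photons, the standard deviation would be about 25 meV. With a lifetime width near 120 meV, the largest pull is roughly twice the variance divided by that width, or about 10 meV. The spectator and reference lines could be pulled differently, but that's only a tenth of your tolerance.

Could something else be mistaken for the reference? The spectator states lie at binding energies of roughly 32 eV and above, and 3s is near 29 eV, so those are well clear. Any second-order light would produce 2p photoelectrons around 238 and 240 eV. If your window even reaches them, they're about ten electronvolts from the expected doublet and move twice as fast with photon energy, so they'd be hard to confuse with it.

Then there's carrying the correction some 20 eV down to the spectator lines. You have fixed pass energy and separately calibrated linearity, so one offset should serve. Contact potentials and any steady potential in the jet region shift both sets of lines together, and referencing each spectrum removes changes between spectra. The photon energy is independently known, too.

I'd change nothing. Keep the 3p₃/₂ peak at 15.760 eV as the reference at all nine photon energies, and run the trial as planned.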